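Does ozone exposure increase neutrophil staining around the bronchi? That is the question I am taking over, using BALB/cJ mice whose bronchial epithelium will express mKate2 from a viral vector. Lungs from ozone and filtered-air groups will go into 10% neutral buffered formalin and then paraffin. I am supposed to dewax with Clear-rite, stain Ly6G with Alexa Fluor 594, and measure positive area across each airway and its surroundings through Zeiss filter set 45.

Before ordering anything, I should account for everything that will shine through that filter set. It is tempting to write off mKate2 once the tissue has been in wax, but under these conditions it stays well above background. Its excitation and emission peaks, about 588 and 633 nm, sit close to the dye's 590 and 617 nm, and set 45 takes in both.

Neglecting autofluorescence, the software would report Ly6G area + reporter area above threshold − overlap. Epithelial cells are not neutrophils, so most of that reporter area would be pure overcount. A well-labeled airway could look inflamed. I cannot threshold away a signal as bright as my stain, and masking the labeled lining could remove neutrophils crossing it.

The main change is therefore to move Ly6G. I will start with Alexa Fluor 647, excited near 640 nm, and hold Alexa Fluor 488 as an alternative should green autofluorescence be low.

Next I need reporter-positive and reporter-negative lungs from both exposure groups. Ozone injury could change the background, so healthy lung alone will not do. I will process these sections exactly like the study slides, including any retrieval, with the antibodies left out.

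Then I will image them at the planned exposure and threshold, with matched display settings. When neither crosses the threshold, I can use the channel. When only the reporter-positive section crosses, mKate2 is getting in. When both cross, I must address autofluorescence before measuring.

After setting the threshold against those sections, I will apply it unchanged to both groups and calculate Ly6G area per tissue area for each mouse. The red images can show me where reporter-containing cells lie, although they may miss dim ones.

I am assigning filter set 45 to mKate2, ordering the 647 secondary, and requesting vector-free mice for both groups.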